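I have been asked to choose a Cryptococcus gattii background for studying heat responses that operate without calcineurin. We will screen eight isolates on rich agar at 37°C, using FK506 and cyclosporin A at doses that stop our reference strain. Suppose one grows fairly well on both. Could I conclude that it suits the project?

Both readings rely on a successful delivery, so a delivery failure would give two matching false answers. Cell biologists meet this when they time protein export with cargoes freed from one kind of tether: starvation may slow the release, making every cargo look delayed.

Here, too little drug or binding protein inside the isolate might leave calcineurin working. The explanation is unproven, but we could end up studying "calcineurin-free" responses that rely on it.

I should treat the drug effect as a probable minimum and expect deletion to be worse. Before choosing, I want two independent catalytic-subunit deletions compared with their parent at 24°C and 37°C. Growth on agar won't qualify them, since that advantage can disappear in liquid. They must also hold up in triplicate shaken cultures followed for up to 96 hours.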